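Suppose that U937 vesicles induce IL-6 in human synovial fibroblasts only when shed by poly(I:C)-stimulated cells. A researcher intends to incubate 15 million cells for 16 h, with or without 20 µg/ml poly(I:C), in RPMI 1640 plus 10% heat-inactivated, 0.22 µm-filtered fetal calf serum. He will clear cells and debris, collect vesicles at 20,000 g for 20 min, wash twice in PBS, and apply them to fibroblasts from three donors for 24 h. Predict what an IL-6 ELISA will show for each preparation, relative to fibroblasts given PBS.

Let's start with what the ELISA sees, which is IL-6 in the medium, whoever made it and whatever prompted it. Could calf serum vesicles prompt it? Some pass a 0.22 µm filter and a few may pellet, although 20,000 g for 20 minutes recovers small vesicles poorly. Both preparations contain the same serum, so if the U937 vesicles were inactive and serum material were responsible, we would see similar rises in both. To hide the contrast, that small, washed residue would have to drive the fibroblasts close to their maximum, which is implausible for cells routinely grown in calf serum.

We should also consider dissolved poly(I:C) and U937 cytokines, because these do differ between preparations. Two washes at roughly fiftyfold each, followed by dilution into the culture, should leave too little to matter. Poly(I:C) bound to vesicles could survive washing, but that would help explain their activity without changing our prediction.

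We therefore expect vesicles from poly(I:C)-stimulated cells to raise IL-6 clearly above the PBS control, while vesicles from unstimulated cells leave it at or near baseline. Basal secretion and fold increase will vary among the three donors, but the direction should agree.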